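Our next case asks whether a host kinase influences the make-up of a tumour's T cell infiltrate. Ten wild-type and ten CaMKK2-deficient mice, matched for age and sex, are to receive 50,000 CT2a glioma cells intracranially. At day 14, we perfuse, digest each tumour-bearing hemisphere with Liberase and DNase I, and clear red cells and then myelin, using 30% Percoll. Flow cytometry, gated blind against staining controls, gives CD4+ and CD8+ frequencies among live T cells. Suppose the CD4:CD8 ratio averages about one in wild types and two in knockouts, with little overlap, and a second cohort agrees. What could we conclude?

If this reproducible result misled us, the cause would have to be something that differs by genotype and that staining controls and blind gating cannot see. The first candidate is the denominator. CD4+ and CD8+ frequencies are linked, so a shift from roughly 50:50 to 67:33 could come from doubling the CD4+ cells, halving the CD8+ cells, or some mixture. That would undermine a claim of increased CD4+ recruitment. However, you asked about make-up, and each of those routes is a real change in make-up.

The second candidate is the preparation. Digestion can trim surface markers and lose fragile cells, and a second cohort would repeat that bias. But a loss common to both groups multiplies both ratios by the same factor. To create your result, the procedure would have to distort relative recovery about twofold between genotypes. With identical digestion and a 30% Percoll step that pellets both subsets, that is unlikely.

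Finally, you are sampling a hemisphere, so if knockout tumours were much smaller, residual blood and normal brain could contribute more of their T cells. Perfused normal brain contains few T cells compared with an established CT2a tumour, however. Those cells would have to supply a large share of the sample to double the ratio, which is improbable unless the tumours had nearly disappeared.

You could therefore conclude that host CaMKK2 deficiency shifts the day 14 T cell infiltrate towards CD4+ relative to CD8+ cells, roughly doubling the ratio in this model. The result does not say which subset changed in number, or whether the kinase acts within T cells, through other host cells or through tumour growth. Counting beads and tumour measurements would help with those follow-up questions, but the conclusion about composition stands without them.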